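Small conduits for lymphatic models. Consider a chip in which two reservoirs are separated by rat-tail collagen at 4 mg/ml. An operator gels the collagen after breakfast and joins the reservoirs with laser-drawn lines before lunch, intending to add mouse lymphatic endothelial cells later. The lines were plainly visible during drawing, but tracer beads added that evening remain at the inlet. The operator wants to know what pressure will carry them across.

Check the age of the gel at writing before adjusting pressure or suspecting clogged beads. Femtosecond pulses create a conduit by inflating a bubble, and the surrounding collagen must keep that shape unaided once the gas dissolves. Collagen that has only just solidified closes up instead. There is probably no conduit left for extra pressure to drive beads through.

The remedy is to start again and age the gel first. Cast on surfaces treated with aminosilane followed by glutaraldehyde, set the collagen thermally, and keep it wet for roughly 24 hours. In a spare gel of matching age, slow the scan at each required depth until cavitation occurs. Then write the chip, expecting lumens around 8–10 µm wide. Allow the bubbles to clear, which may take two hours, before inspecting cross-sections by confocal reflectance and perfusing 0.5 µm fluorescent beads. Seed only after beads cross.

Why ageing helps is unproven, and a day is simply an interval known to work. Much wider conduits need their own checks across several gel ages.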